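A quick reader of brain imaging results might take replication across listeners as proof that one network layer best matches an auditory region. But metrics weight the network's features differently, and switching metrics can change the winner.

Antibody potency can also reproduce on reassay, yet differ inexplicably in a new cohort of rabbits given the same vaccine. Both results look secure because the repeats never vary the thing that moves them.

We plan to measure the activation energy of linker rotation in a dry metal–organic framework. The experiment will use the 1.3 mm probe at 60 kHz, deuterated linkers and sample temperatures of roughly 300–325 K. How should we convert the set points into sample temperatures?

Our thermometer, like the metric or cohort, will underlie every repeat, so its bias will escape the error bars. KBr T1 can diverge from the KBr shift by about 10 K and overstate spans by half while matching set-point steps, lowering the barrier by about a third. No cause is established and labs report mixed results, so check this probe.

1. Select at least three set points, using the experiment's spinning and flows.
2. Measure ⁷⁹Br T1 and shift, correcting the shift for drift and anchoring it at a known temperature under slow spinning.
3. Measure neat methanol in a sealed rotor.
4. Compare absolute values and spans separately. Adopt methanol if another span agrees within 1–2 K. If no two methods agree, report the barrier on every scale.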